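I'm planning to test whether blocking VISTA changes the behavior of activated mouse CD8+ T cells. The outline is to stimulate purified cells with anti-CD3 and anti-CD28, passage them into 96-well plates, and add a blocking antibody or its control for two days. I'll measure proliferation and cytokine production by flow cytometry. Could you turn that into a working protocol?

The step that matters most is the passage. Seed at 3 × 10⁶ live cells/mL. Activation raises VISTA, but in 96-well plates these cells lose it from their surface within a day of dilution below about that level. At the customary 0.5–1 × 10⁶/mL, a working blocker could look useless. Kept dense, the cells remain positive for three days or more.

1. Count the activated cells and save their medium. Concentrate them if necessary, then plate 600,000 per well in 200 µL, making up part of that with the saved medium. The volume is a sensible starting point and may need adjusting.

2. Inspect the color of the wells and check viability daily. When they need feeding, replace only a portion of the liquid. Stain a sample the day after feeding or washing.

3. Just before adding the blocker, verify surface VISTA with a live/dead dye and an isotype or knockout control. If there is none, go back over the staining, stimulation and passage history first.

4. Add antibodies in a small volume, keeping every group equally dense. If a readout forces you to dilute, do so at the last moment and keep it brief, as no safe interval has been established.

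5. At harvest, measure proliferation and cytokines, and stain spare untreated wells for VISTA. Those wells must still be positive before you believe a negative result.

You may wonder why dilution does this. The loss itself is established, but its mechanism is unsettled. Crowded cells may condition the medium or deplete its oxygen, and either might sustain VISTA. Those possibilities are the reason for saving old medium and restaining after a feed, since fresh medium might undo the benefit of crowding. Your stains will reveal a loss without identifying its cause. The seeding decision is the same under either explanation, so plate dense and confirm expression before dosing.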